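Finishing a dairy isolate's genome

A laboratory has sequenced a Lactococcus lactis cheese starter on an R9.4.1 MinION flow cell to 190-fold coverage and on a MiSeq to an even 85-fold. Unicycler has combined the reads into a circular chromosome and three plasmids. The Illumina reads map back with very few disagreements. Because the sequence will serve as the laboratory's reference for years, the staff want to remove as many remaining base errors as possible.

Polish with the long reads first, even though the assembly is already accurate. Run medaka once, with the model matching the basecaller. Then run four rounds of NextPolish with the Illumina reads, although one often suffices. Do not run Racon after medaka.

Going straight to NextPolish typically leaves a few dozen errors. The probable reason, which has not been directly tested, is that many lie in repeats, where short reads cannot be assigned to the correct copy. Long reads span those repeats and can repair them.

Medaka also introduces errors, so expect the total to climb from tens into the thousands. These are mostly homopolymer indels, which short reads readily remove, and only a handful of errors usually survive NextPolish. Therefore, never stop at medaka or judge it by its immediate output. The finishing tool matters too, since Pilon or ntEdit can leave the genome worse than if medaka had been omitted.

Evidence across species is thin. Check the benefit by also polishing without medaka and inspecting disagreements between the final sequences with both read sets.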